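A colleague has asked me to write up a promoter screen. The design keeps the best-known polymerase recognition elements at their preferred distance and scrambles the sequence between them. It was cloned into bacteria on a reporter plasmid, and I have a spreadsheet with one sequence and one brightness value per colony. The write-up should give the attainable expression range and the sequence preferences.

Ordinarily I'd quote the extremes and draw a sequence logo, but that assumes every variant could grow. Here most might have died, even with a weak translation signal. My maximum would then reflect host tolerance, and my logo could showcase brakes on transcription.

That isn't proven for every construct, so I'll request replicate, matched clonings of this design, a badly spaced one and one without recognition elements. I'll divide our colony count by each control's and compare a few dozen sequences from each. Fewer colonies and skewed motifs would mean the real range may extend higher.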